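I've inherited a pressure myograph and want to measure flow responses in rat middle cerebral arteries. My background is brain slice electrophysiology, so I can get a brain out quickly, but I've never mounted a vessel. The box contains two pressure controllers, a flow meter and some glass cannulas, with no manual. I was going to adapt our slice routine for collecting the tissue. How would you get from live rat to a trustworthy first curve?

Keep your speed, but change the collection routine. Use deep isoflurane and decapitation, if approved, and keep the method constant. Skip transcardiac perfusion and sucrose or NMDG cutting solutions, which can compromise vascular responses. Lift the brain gently, cutting its tethers so the arteries aren't pulled, into cold physiological saline containing about 1.6 mM calcium.

Prepare the rig the day before. You also need bath heating and a camera with diameter tracking, for which VasoTracker is free. Check the controllers against a manometer and the flow meter by weighing effluent. Choose two cannulas with tips around 100 to 150 µm and matched resistance, and clear every bubble, because air strips endothelium.

Free a 2 to 3 mm unbranched segment from the pia, handling only its ends. Tie the proximal end onto the inflow cannula with fine nylon, gently flush out the blood, then tie the other end. Pressurise, remove any buckling and close off the supply. Falling pressure means a leak, usually a tiny branch, so tie it off or take the other artery.

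Warm to 37°C at pH 7.4, gassing with 5% CO2 in air rather than carbogen. Hold at 60 to 80 mmHg without flow for an hour. Expect a passive diameter around 200 to 250 µm, and accept vessels that develop roughly 20% tone or more.

Create flow by raising inlet pressure and lowering outlet pressure equally, keeping the mean constant. Try 5, 10, 20, 40 and 80 µl/min for about five minutes each, then return to zero to check recovery. These arteries can constrict to flow as well as dilate, so constriction need not mean failure. If reversing the flow reverses the response, suspect mismatched cannulas.

Finish with luminal ATP, around 10 µM, to test the endothelium, then calcium-free saline with 2 mM EGTA for passive diameter. Plot normalised diameter against calculated shear stress. Expect to lose your first few vessels, so practise tying on colleagues' spare tissue.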